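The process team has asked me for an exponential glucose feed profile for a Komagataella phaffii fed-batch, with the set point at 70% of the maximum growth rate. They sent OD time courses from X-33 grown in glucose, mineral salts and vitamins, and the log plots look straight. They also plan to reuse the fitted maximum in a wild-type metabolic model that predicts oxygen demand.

Both deliverables rest on a maximum that these curves probably underestimate. X-33 passes for wild type because it grows without histidine, yet its C557G His4 makes that growth slow. Since the feed follows F(t) = F₀ × exp(µset × t), an error in the rate compounds throughout the run.

I cannot apply a correction factor, as none is well established. I will ask for replicate curves, sampled every hour, with histidine present from preculture onward. At 5 g/L glucose, we can try 40 and 80 mg/L beside a zero control, raising the dose until the exponential slope of ln(OD) stops increasing. The set point is then 0.7 times that slope.

The fermenter must be supplemented to match. Each 100 g of glucose gives about 50 g of cells, which need 500–750 mg of histidine, so a flask dose would run out early.

For the wild-type model I want data from Y-11430 (CBS7435), as X-33 retains more than 70 other GS115 mutations. Any model of supplemented X-33 must allow histidine uptake, capped at measured consumption or biomass demand.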